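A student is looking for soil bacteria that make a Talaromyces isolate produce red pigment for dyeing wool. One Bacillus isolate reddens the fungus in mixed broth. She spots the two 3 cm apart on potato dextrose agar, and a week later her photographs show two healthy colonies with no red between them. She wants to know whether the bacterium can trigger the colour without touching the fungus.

**1. Do her plates show that contact is required?**

No. Agar that feeds the fungus everywhere produces thick mycelium, in which induction can be almost invisible, possibly because each cell receives too little inducer. Even ordinary minimal medium can support too much growth.

**2. How should she rebuild the assay?**

She should pour buffered salts agar with no added carbon or nitrogen, cut two 15 mm wells, and fill each with an agar medium suited to one partner. She then inoculates each organism on its own plug, trying several separations. The fungus spreads thinly beyond its food, and she looks for red on the side facing the bacterium before they meet. Sterile-filtered bacterial supernatant can exclude hidden contact, although the colour will probably be fainter.

**3. What must she check for this species?**

The benefit of sparse growth rests on qualitative evidence from a different pairing. She needs a fungus-only plate of the new design to confirm that Talaromyces can leave its plug and does not redden from starvation alone.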